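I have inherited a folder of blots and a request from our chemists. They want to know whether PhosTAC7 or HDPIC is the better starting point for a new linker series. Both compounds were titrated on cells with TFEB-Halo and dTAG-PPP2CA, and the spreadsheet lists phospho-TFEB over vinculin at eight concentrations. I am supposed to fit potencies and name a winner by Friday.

I should establish that either compound dephosphorylates TFEB before ranking them. Both are chloroalkanes that can make TFEB-Halo fade, unshifted, with increasing dose, so my fits could be ranking depletion. I need whole-smear TFEB over vinculin and phospho over total, from matched active, H118Q and tag-only lines. Only a shift or ratio drop needing compound plus active enzyme counts. If neither passes, I will propose bromoTAG-dTAG with non-covalent BDPIC, through which this same phosphatase acts quickly on TFEB. Whatever we choose will need revalidating for any other substrate.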